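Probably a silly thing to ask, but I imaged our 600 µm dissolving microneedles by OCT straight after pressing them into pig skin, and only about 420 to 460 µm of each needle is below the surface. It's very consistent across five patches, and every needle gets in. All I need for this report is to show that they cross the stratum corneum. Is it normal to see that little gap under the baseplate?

Yes, that gap is normal. Skin is elastic and indents as you press, so needles rarely go in fully. You have 70 to 77% insertion, and pig stratum corneum is only about 20 µm thick, so you have comfortably crossed it.

For the report, I would include:

- A representative OCT image with a scale bar, marking the skin surface, needle tip and baseplate.
- The mean depth and standard deviation across the five patches, noting that every needle inserted.
- The application force or method, the time before imaging, and any refractive index correction (typically about 1.4 for skin).

Measure from the skin surface beside each needle to its tip, and mention that the gap reflects elastic deformation of the skin. You don't need to press harder or run further experiments.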